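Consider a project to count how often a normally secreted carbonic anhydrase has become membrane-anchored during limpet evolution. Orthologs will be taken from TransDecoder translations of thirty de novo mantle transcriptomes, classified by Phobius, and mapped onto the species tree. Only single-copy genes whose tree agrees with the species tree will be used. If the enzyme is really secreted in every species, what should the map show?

Confusion between paralogs is the familiar hazard, but the single-copy and tree requirements address it.

Less conspicuous is that the trait is scored from a boundary estimated separately for each sample. Where a score is sensitive to that boundary, variation in the estimate looks like variation in nature.

In some limpets, TransDecoder may begin translating upstream of the true start, depending on the leader sequence and where the transcript ends. Phobius can interpret the resulting inset signal peptide as an N-terminal transmembrane helix. The map may thus show scattered origins of anchoring even if none has occurred, although their number cannot be foretold.

Every apparent switch should be tested before it is mapped. For each ortholog with an early helix and no signal peptide, whether labelled complete or 5′-partial, locate the methionine closest to the helix on its upstream side. Remove the residues ahead of it and repeat the Phobius prediction. Score the enzyme as secreted if a signal peptide replaces the helix, the new start aligns with those of its relatives, and the deleted segment is unconserved. If no such methionine exists, score the species as unknown.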